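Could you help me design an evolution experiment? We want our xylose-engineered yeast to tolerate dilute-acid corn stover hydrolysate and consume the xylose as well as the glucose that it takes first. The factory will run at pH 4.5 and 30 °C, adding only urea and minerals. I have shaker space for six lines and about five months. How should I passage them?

It would be natural to copy the factory's recipe, but that means asking stressed cells to perform on the barest provisions. Offering a substrate achieves little if cells lack the means to use it. Fibroblasts deprived of glucose reportedly put less labelled galactose into lipids, probably because their whole synthetic effort slows.

Your yeast could likewise sit in xylose without touching it. If each passage stalls after the glucose, you would probably select for endurance and fast starts, and finish with tolerant strains that waste sugar. That can happen in sulfite liquor, where some lines evolved to high density on yeast extract do consume xylose when returned to minerals. The evidence is narrow, so treat it as a possibility in stover.

Measure xylose at the plateau in factory medium, with and without 10 g/L yeast extract. Unless the unenriched cultures already finish it, give about four lines the extract. Restart at OD600 0.1 or less, because heavy inocula withstand inhibitors without adapting, and raise hydrolysate strength as improvement slows. Finally, screen isolates from all six in concentrated factory medium, keeping those that leave the least xylose.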